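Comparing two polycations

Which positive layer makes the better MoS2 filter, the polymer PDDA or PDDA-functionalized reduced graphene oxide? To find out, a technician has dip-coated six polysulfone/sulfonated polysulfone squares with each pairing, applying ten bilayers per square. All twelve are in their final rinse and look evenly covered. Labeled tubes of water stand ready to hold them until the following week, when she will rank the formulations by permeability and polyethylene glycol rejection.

Either coating may shed in those tubes if it has never been dried, and a damaged square could then rank as the most permeable. She should first warm both sets at 60 °C for 10 minutes, stopping while the supports still hold moisture so that their pores stay open. She can expect to keep roughly 80 percent of the permeability with the graphene-based polycation and 60 percent with free PDDA. As the evidence for improved adhesion is narrow and purely visual, she should soak one unheated square of each alongside them and watch for floating film.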